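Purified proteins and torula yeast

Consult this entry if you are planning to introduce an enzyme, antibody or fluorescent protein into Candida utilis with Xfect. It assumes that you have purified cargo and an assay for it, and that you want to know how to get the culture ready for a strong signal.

1. Skip wall digestion. Xfect delivers into intact cells, whose total β-galactosidase activity is comparable to that of spheroplasts.
2. Harvest below OD600 1 into salt-free 10 mM MES, pH 6.0. This matters most, more than doubling total activity over the standard PBS procedure.
3. Premix cargo and Xfect for 30 minutes at room temperature so that complexes form.
4. Incubate with cells for 30–120 minutes at 20–37°C, then wash away free protein with PBS.
5. Some cargo sticks outside, so judge entry after trypsin treatment, against a control lacking Xfect.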